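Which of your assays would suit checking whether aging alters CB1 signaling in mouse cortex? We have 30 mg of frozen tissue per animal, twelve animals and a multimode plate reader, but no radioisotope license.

I'd choose a nonradioactive cAMP assay, using HTRF if your reader supports it, to measure CB1 inhibition of adenylyl cyclase in cortical membranes. Expect roughly 0.5 to 1 mg of membrane protein per animal, enough for triplicate curves at a few micrograms per well.

Supply ATP, GTP, magnesium and a phosphodiesterase inhibitor, stimulate with forskolin, and test 0.1 nM to 1 µM CP55,940 with a rimonabant control. Balance ages across plates and save membranes for a CB1 immunoblot. Spare receptors may hide a loss from CP55,940, though evidence is mixed, so check 2-AG and the partial agonist THC before calling CB1 unchanged.

Pilot on spare frozen cortex, because inhibition is often modest, and six animals per age will reveal only large differences. If the window is too small, send tissue to a licensed lab for agonist-stimulated GTPγS binding, which is more dependable in frozen brain.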